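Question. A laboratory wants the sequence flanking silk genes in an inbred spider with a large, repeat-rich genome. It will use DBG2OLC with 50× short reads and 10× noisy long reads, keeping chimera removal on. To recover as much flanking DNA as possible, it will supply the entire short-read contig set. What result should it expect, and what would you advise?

Model answer. The plan treats reference points as though they were building material. Reference points help only when they identify one place, and ambiguous ones can obscure connections that would otherwise be clear.

DBG2OLC uses contigs to recognise overlapping long reads. Contigs representing collapsed repeats probably connect reads from different loci, so the complete set may yield shorter flanks and less sequence overall.

The laboratory should graph depth against length, then remove contigs below about 300 bp or outside the single-copy band where long contigs concentrate. Half to 1.5 times the band's centre is a sensible first window. Removed sequence can return through the long reads, although repeats will remain incomplete. An otherwise identical unfiltered run will measure the benefit, which is not guaranteed. Despite sacrificing roughly 40% of contig bases, the filtered assembly can be both larger and more contiguous.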